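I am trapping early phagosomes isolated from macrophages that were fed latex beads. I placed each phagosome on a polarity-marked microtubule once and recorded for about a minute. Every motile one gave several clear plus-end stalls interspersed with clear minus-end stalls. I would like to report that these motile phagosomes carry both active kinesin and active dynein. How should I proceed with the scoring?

Score them as carrying both, using the recordings you have. A single placement misleads when a cargo pulls only one way, since the opposing motor may lie out of reach of the microtubule. Such a cargo needs to be lifted, allowed to tumble, and retested. Each of your motile phagosomes already stalls in both directions, so another orientation could not change its assignment. Tabulate the plus-end and minus-end stalls for each phagosome, report how many phagosomes you scored, and list any immotile ones separately.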